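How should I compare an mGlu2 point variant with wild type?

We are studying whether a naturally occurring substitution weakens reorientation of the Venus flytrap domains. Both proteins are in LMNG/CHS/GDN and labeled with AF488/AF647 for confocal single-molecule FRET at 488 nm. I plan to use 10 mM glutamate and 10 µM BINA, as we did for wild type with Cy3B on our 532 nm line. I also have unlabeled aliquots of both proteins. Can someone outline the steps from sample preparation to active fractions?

Best answer: A histogram collected straight from that recipe could show artificially low FRET and be missing its dimmer molecules. BINA produces fluorescent background at 488 nm, even though 10 µM works with Cy3B. It is in such vast excess over the receptor that faint emission matters. The most useful change is to use 1 µM BINA, which with saturating glutamate is reported to keep bursts detectable without sacrificing full reorientation.

1. Dilute each receptor to 30 to 100 pM in buffered saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Include 10 mM glutamate and 1 µM BINA. Make the BINA stock ten times more dilute so that you add as much solvent as before.

2. Measure that mixture without protein, both with and without BINA, at your acquisition power. The rate should sit far below the burst threshold, which is approximately one divided by the maximum interphoton time. For 0.16 ms, that is about 6 kHz.

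3. Check saturation, since your variant may respond differently to BINA. Label your spare aliquots as Cy3B reorientation sensors and compare active fractions at 1 and 10 µM under 532 nm excitation. Do not substitute a domain-closure readout, because BINA adds no significant closure on top of saturating glutamate. If 1 µM falls short, titrate for a dose that both saturates and passes the blank test. If there is none, do the comparison with Cy3B.

4. Acquire the bursts and apply corrected counts = raw counts − background rate × burst duration, using separate rates for every channel and ligand condition. Leftover donor background pushes FRET down and stoichiometry up. This correction cannot retrieve bursts buried in noise, which is why the dose comes down first.

5. Calculate the share of molecules in the active population for each protein. Use those shares when comparing with your older dye pair, since raw efficiencies depend on the dyes, and give the BINA concentration for every dataset.

Treat 1 µM as a starting value. The background was noted on just one setup, without its magnitude, spectrum or physical source, so your own blanks are the best guide to its size.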